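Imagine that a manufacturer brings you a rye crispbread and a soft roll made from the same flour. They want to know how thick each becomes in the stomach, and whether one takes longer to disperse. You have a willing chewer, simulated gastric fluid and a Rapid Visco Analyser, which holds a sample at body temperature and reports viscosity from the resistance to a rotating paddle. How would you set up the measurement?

Put baffles in the cup before you do anything else. Take three plastic strips, 1 by 1 by 50 millimetres, and attach them vertically to the wall, 120 degrees apart. Use the normal paddle, which will now pass within about a millimetre of them.

Why does this matter so much? Think of chasing a piece of dough around a bowl of water with a spoon. A chewed mouthful does the same in a smooth cup, and your reading poorly represents the digest. The strips hold it back so that the paddle can tear it. You may be tempted to shave the paddle to prevent jams, but that probably helps the lump escape.

Now rehearse once. See that the paddle turns, the strips withstand warm acid and nothing is riding on the blades. Adjust the strips or speed if you must, and then leave them alone.

Throw away your chewer's first three boluses, while saliva flow settles. Find the dry matter fraction for each chewed food, and divide 3.1 by it to get the grams to load. Bring that to 25 percent solids with water. Dilute one to one with gastric fluid, including pepsin and sufficient acid for pH 3. Stir for two hours at 120 rpm and 37 degrees, recording every second, and do triplicates in random order.

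You will be reading two signals. The baseline usually drops for about five minutes and may then climb as material hydrates. Compare its final values. Above it you will see spikes, probably from fragments bigger than about two millimetres getting pinched. Keep them! Expect them to fade after roughly twenty minutes for easily dispersed bread, or as late as ninety for cohesive crispbread.

Finally, neutralise with bicarbonate and wet-sieve the same day, from about 3 down to 0.25 millimetres. You need that check because the spikes are qualitative and these settings rest on limited experience. Remember, too, that your altered cup gives comparative viscosities only.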